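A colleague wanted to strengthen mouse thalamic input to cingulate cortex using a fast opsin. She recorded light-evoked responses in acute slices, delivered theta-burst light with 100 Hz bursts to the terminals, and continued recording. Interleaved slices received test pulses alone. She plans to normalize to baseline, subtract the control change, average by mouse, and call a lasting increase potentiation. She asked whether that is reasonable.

Expecting theta-burst to potentiate is standard, and it can fail when carried into awake animals. There, the mouse orbitofrontal–dorsomedial striatal response barely changes after theta-burst or 5 Hz, although minutes at 60 Hz strongly depress it. Awake results are mixed across laboratories, so each such preparation needs its own check.

Her recordings, however, are in slices, at a synapse where this protocol is established. Nothing is being transferred to a new preparation. She should analyze as planned and read a sustained rise above controls as potentiation.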